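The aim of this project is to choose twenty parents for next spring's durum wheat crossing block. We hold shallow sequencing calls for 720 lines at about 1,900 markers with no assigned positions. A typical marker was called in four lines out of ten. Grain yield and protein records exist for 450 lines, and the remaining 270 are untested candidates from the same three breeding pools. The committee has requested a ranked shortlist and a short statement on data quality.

The shortlist depends on how we fill the gaps, and we will make that choice by cross-validated trait prediction. Recovery of hidden calls would be a misleading criterion. With heavy missingness, median recovery R² can approach zero just when multivariate imputation offers most over marker means. Means draw lines toward the population average, while weak imputations may together preserve useful relationship information.

1. We will retain markers with up to about 70% missing, since dropping them usually costs accuracy unless the rest saturate the genome.
2. We will process all 720 lines together, without phenotypes, leaving imputed values unrounded. A mean-filled matrix will be the baseline.
3. Starting from that matrix, we will visit markers from least to most missing, fit a 100-tree random forest regression to each marker's observed calls using the other markers, and update its gaps.
4. After every pass we will calculate Σ(new − old)²/Σnew². At its first rise we will keep the preceding matrix, and otherwise finish at ten passes. If this is too slow, we will try expectation maximization or nearest neighbors across markers.
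5. The quality statement will report masked-call R² = 1 − Σ(true − imputed)²/Σ(true − mean)², labeled as genotype recovery only. A low value will disqualify no method.
6. We will fit GBLUP to each matrix on identical, repeated folds of the 450 recorded lines and correlate predictions with withheld records. Stricter marker filters will face the same test.
7. We will assess yield and protein separately, because the best imputer can differ, and within pools, because pool differences can inflate accuracy. Gains may be small or absent, and means will stand if nothing beats them.
8. We will refit each trait's winning model on all its records, rank the candidates by the program's weighting of yield and protein, and nominate twenty. Their individual imputed calls will remain marked as unverified.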